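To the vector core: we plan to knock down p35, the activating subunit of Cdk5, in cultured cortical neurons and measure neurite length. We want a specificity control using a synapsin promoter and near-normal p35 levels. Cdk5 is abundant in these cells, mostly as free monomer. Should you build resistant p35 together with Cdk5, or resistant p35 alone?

You are restoring one piece of a complex, which can go wrong when the added protein finds too few partners. That is probably why ADAT3 fails to rescue its own knockdown in mouse cortex unless ADAT2 is also supplied, making a specific defect look off-target.

Such a failure requires the partner to be scarce. Your neurons already hold a large pool of unoccupied Cdk5, so p35 at ordinary levels has plenty to bind.

We will therefore build resistant p35 alone, with a matching empty vector. Give each to knockdown neurons, and compare neurite lengths with your non-targeting control in the usual way.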